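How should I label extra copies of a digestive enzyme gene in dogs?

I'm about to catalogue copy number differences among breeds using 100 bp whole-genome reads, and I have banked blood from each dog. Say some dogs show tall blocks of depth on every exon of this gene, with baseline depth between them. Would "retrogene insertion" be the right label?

Check intron coverage with long reads from those same dogs, alongside dogs without the gain. Complete duplicates can mimic retrogenes in short-read depth, although how often is unknown.

Use a standard genomic alignment plus a separate splice-aware GMAP pass, as the standard one can lose real retrocopies. A gain spanning introns and exons indicates copies with introns. A gain limited to exons that join directly earns your label, while intron gain plus direct joins indicates both types. If long reads are beyond your budget, label it "amplified exons."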